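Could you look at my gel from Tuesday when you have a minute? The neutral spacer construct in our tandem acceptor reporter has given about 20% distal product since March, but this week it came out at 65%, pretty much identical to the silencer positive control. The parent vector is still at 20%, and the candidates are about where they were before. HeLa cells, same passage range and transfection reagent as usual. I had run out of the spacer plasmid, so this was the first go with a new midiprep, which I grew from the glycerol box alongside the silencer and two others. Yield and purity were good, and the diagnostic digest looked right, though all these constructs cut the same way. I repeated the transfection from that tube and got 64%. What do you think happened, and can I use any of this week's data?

From your numbers, the new midiprep is most likely the silencer plasmid, through a wrong glycerol pick or swapped tubes. Your digest can't distinguish them, and repeating from the same tube only shows that the result follows that DNA.

Sequence the insert, along with the other three preps from that day, and check for mixed peaks. Restreak the spacer glycerol and sequence single colonies, or retransform a rinse of the old tube. If the insert really is the spacer, get whole-plasmid sequencing to look for a splice site mutation.

The parent and candidates behaved normally, so their raw percentages should be usable, provided any from that prep batch pass sequencing. Drop this week's spacer values and anything normalized to them, and repeat with verified spacer for the figure.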